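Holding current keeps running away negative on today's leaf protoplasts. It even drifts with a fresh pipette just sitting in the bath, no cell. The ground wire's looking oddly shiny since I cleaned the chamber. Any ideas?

You've most likely cleaned the silver chloride off the ground wire. It should look dull gray or brownish, and shiny means bare silver, which has no stable potential in the bath. The amplifier turns that wandering voltage into a drifting current. Since it happens without a cell, your protoplasts are probably fine.

Rinse the wire with ethanol and then water, and stand the end in household bleach for 15 to 30 minutes until it's evenly dark, keeping the solder joint dry. Alternatively, make it the positive electrode in 1 M KCl and pass about 1 mA for a few minutes. Rinse it well, and do the pipette wire at the same time so that the two match. A spare Ag/AgCl pellet is quicker if you have one. Keep the protoplasts on ice meanwhile, and you should still be able to use them today.

Reassemble with only the coated part touching solution, put a fresh pipette in the bath, and let things settle for a few minutes. Then zero the offset and watch the voltage in I = 0 mode. It should stay within about 1 mV over five to ten minutes. Voltage is the fairer test, because just 1 mV across an open 5 MΩ pipette gives 200 pA.

If it still drifts, look for spilled solution or salt creep giving the bath a second path to ground, which is easy to cause when reseating a chamber. Clean and dry that area, and check the ground plug. Next, replace the agar bridge if you use one, and make sure both wires sit in solution containing chloride, ideally 10 mM or more. If that fails, connect the model cell. A steady trace puts the fault in the holder, electrodes or bath, while continued drift points to the headstage or amplifier.

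Treat today's earlier recordings as suspect, since their true voltages are uncertain. Next time you clean the chamber, lift the wire out first and just rinse it with distilled water.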